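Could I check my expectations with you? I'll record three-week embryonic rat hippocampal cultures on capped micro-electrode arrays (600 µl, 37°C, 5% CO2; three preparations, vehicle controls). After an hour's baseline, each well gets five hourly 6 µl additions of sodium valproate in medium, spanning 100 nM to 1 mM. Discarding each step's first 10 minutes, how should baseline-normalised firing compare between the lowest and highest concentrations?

I'd expect firing near baseline at 100 nM and lower at 1 mM, probably a partial reduction, possibly a modest one. Valproate is weak acutely and generally needs hundreds of micromolar or more, so only the top of your range should do much.

Could five additions kill enough neurons to mimic that? Each is just 1% of the well volume, totalling 5%, and it arrives in medium. Sodium valproate at 1 mM adds roughly 2 mOsm/L, under 1% of the total, and the caps limit evaporation. Gentle additions that small won't cause meaningful cell loss. Your discarded ten minutes cover the brief disturbance, and vehicle wells share the handling, so I'd read a fall relative to them as valproate's effect.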